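Biochemists reasonably expect a detergent gel to pull DNA off glutaraldehyde-fixed protein, because that fixative reacts poorly with double helices. Nevertheless, short DNA travels with mildly fixed p53 protein in cold gels, held by unknown means.

Microscopists similarly expect paraffin processing to quench fluorescent proteins. Abundant ones can remain directly visible in dewaxed sections, probably because only some molecules need survive. Both expectations discourage a measurement that one trial could show to be feasible.

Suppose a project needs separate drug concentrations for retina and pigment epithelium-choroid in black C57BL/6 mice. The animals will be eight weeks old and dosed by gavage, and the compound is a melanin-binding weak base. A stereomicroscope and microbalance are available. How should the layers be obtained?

Whenever a preparation is ruled out solely for fear of signal loss, usable information may be sacrificed. Here the preparation is fixation, and drug replaces DNA or fluorescence. Dissecting fresh risks pigment carryover and overstated retinal exposure.

In pigmented rats, brief fixation improves separation with little drug loss, an unexplained result resting on few compounds. Smaller eyes may leak more, so validate it in mice.

1. Collect any fluids before enucleation.
2. Fix in 10% neutral buffered formalin at room temperature, trying the rat time of 90 minutes and shorter intervals.
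3. Peel the retina and check for pigment histologically.
4. In other dosed mice, compare fixed and fresh fellow eyes with posterior layers unseparated. Adopt a time giving clean peeling and agreement within assay variation.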